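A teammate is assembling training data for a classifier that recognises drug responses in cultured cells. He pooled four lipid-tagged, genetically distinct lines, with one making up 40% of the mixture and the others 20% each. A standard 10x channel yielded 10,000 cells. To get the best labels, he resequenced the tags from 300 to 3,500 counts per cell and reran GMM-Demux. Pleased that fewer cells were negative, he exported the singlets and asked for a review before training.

The number of true doublets is fixed at capture, yet the number GMM-Demux calls can grow with tag depth. HTODemux shares this weakness. Fewer negatives therefore do not establish better labels, and he may have lost valid training cells. One untested explanation is that depth makes slight contamination register as a second positive tag.

1. Order no further tag reads. About 100 counts per cell are generally enough, although noisy libraries may need more.

2. Call the cells again with CellBouncer's demux_tags or deMULTIplex2, which tolerate depth better. This is the most useful change and should precede any adjustment to staining or loading.

3. Calculate the expected fraction independently. A standard chip gives about 0.8% per thousand recovered cells, so D is 8%. Tags reveal D × (1 − Σp²), where p is each sample's share. Here Σp² is 0.28, giving about 5.8%.

4. Draw three random subsets of tag reads at each of 0.1%, 1%, 5%, 20% and 50%. Run the original and replacement callers on these and the complete data, holding barcodes constant. Doublets that rise past expectation indicate overcalling. Repeat after any future resequencing. The evidence behind this warning is thin, so his own curve must establish the size of the effect.

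5. Build a consensus from several genotype demultiplexers and measure each caller's precision and recall against it. Cells that became doublets after resequencing but contain one genotype are probably mistakes.

6. Look for the opposite errors too. Default hashedDrops can leave most good cells unassigned in noisy data. With confident.min=0.5 it can, like hashSolo, accept half or more of true doublets in material like this, contaminating the training set.

7. If the pipeline must retain GMM-Demux, thin the counts or tighten its threshold and validate again. Export the training cells once these checks pass.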